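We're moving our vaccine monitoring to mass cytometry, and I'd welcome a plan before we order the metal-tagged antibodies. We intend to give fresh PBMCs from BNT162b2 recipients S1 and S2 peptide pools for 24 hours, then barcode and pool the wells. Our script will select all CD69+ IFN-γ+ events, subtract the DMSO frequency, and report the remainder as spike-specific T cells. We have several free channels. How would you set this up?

The IFN-γ+ events in such a culture build up in two stages. Conventional T cells recognise peptide on classical MHC, and at eight hours they are the only producers. Later, in a response that needs both that recognition and IFN-γ receptor signalling, bystanders join in. These include MAIT, γδ T and NK cells, and by 24 hours bystanders are the majority of IFN-γ+ cells. All of this happens in the well, whichever instrument reads it.

Your script would therefore mostly count cells that are not spike-specific. The DMSO well lacks the peptide that starts the process, so it cannot correct the total. Requiring CD69 also fails, since MAIT cells display it once activated.

The most useful change is to harvest at eight hours.

1. Put 10^6 fresh PBMCs in each well of a 96-well U-bottom plate.
2. Add 1 μg/ml each of S1 and S2, and match the solvent in control wells, keeping DMSO below 1% v/v.
3. At hour four, add 5 μg/ml brefeldin A and 2 μM monensin.
4. At hour eight, harvest for barcoding and staining.
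5. After debarcoding, have the script select live CD3+ singlets, followed by CD4+ and CD8+ cells.
6. Report each subset's IFN-γ+ percentage minus its identically gated DMSO percentage.

If another readout commits you to 24 hours, give three free channels to TCRγδ, Vα7.2 and CD161. Selecting CD3+ cells removes NK cells. Next discard TCRγδ+ events, then MAIT events, which are Vα7.2+ and also CD161-high. Draw the CD4 and CD8 gates on what is left, and calculate as in step 6. This is a practical alternative, although nobody has established how much it improves on ordinary CD4 and CD8 gates.

Since your stated aim is to count spike-specific T cells, build the workflow around the eight-hour harvest.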